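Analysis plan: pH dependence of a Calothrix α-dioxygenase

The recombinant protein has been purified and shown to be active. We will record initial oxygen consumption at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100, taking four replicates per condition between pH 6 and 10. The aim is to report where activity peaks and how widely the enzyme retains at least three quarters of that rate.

The profile will be built from reactions containing one buffer each, at 0.1 M: sodium acetate (pH 6), Tris–HCl (pH 7–9) or glycine–NaOH (pH 9–10). We will forgo the customary wide-range mixture because phosphate and some sulfonate Good's buffers can greatly reduce α-dioxygenase activity. An inhibitor present throughout could alter both the height and the width of the curve, and normalization cannot be trusted to undo that.

Before locating a maximum, we will compare absolute rates in Tris and glycine at pH 9. A difference exceeding replicate variation will be reported as a buffer effect. The series will be displayed separately, without averaging across the overlap.

A sharp optimum will be accepted only if a second buffer reproduces it. Since the inhibition is poorly understood, that buffer must first leave the Tris rate at pH 7 undiminished when added at rising concentrations, with pH and ionic strength matched.

We will record pH at the start and end of each run. Low rates at the acidic end will be interpreted cautiously, because the substrate is less soluble there.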